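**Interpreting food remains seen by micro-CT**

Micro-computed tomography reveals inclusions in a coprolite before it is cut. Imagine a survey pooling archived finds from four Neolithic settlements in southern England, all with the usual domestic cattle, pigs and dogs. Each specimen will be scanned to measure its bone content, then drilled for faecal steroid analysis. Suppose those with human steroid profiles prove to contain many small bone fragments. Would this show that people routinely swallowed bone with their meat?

Check host DNA before attributing the bone to anyone's diet, and include specimens whose scans look in no way canine. The scanner describes contents, while the claim that a person ate them still rests on the steroids. At Britain's Neolithic and Bronze Age settlements, coprolites assigned to humans in this way can yield large amounts of dog DNA. Possible sources include a dog as producer, dog tissue in a meal, the burial deposit and subsequent contamination. Pooling four sites does nothing to separate these.

Begin by drilling interior material for DNA and steroids together. Archived subsamples may have different storage histories, and a common sample removes that complication. Retrieve the soil collected next to each find and prepare a laboratory blank. Shotgun sequence specimen, soil and blank to a starting depth of around 2–4 million reads. Finally, compare the numbers of human and dog reads in all three, and test the reads of each host for the damage characteristic of ancient DNA.

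The human attribution gains support when human reads are damaged and dog reads are scarce. A dog is favoured when damaged dog reads stand well above the human reads and both controls, although eating dog tissue is not ruled out. Contamination is suggested by dog reads without damage, or by a blank containing similar amounts. If the soil is as rich in dog DNA as the specimen, the producer remains undecided, because occupation deposits can incorporate faeces. A specimen with too little host DNA should be described as attributed by lipids only.

Sort the scans by these outcomes before calculating bone content. For any specimen dominated by ancient dog DNA, state both the steroid and genetic findings, classify it as possibly canine and exclude its bone from the estimate for people.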